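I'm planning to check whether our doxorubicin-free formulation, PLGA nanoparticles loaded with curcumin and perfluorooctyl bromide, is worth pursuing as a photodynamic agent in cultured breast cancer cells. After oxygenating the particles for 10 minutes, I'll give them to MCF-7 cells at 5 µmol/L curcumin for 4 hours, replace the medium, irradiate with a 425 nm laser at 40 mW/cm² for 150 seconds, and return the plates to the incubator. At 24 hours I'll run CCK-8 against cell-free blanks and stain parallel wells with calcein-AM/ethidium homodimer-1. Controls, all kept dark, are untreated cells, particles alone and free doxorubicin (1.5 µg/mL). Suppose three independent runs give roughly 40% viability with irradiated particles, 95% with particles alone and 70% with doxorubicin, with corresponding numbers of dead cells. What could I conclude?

I notice that every control stays dark, so I first wonder what the laser does by itself. The dose is 40 mW/cm² for 150 seconds, or 6 J/cm². Blue light excites cellular flavins and porphyrins, and riboflavin in the medium can generate peroxide, especially with HEPES. But light alone would have to kill about half the cells to explain this result, and substantial killing at this wavelength generally takes tens of J/cm² or more. Heating is weaker still: even complete absorption in 3 mm of medium would add roughly 5 °C, and the medium absorbs only a small fraction. I would expect little loss from either.

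Next I consider what the particles do to the readout. Curcumin is yellow, absorbs near the CCK-8 wavelength and fluoresces green. However, the medium change removes most of it, and the residue from 5 µmol/L is tiny beside the formazan signal. The matching ethidium staining independently supports real death. PLGA, perfluorooctyl bromide and the oxygenation step are all present in the dark particle wells, where 95% viability shows that they do little harm.

I would conclude that the formulation has little dark toxicity and produces substantial light-dependent killing of MCF-7 cells, most plausibly through curcumin photosensitisation, so it is worth pursuing. I would add light-only wells next time to quantify what is probably a small contribution. It outperformed this particular doxorubicin exposure at 24 hours, which does not establish general superiority. Crediting oxygen carriage or encapsulation would require comparisons with particles lacking perfluorooctyl bromide and with free curcumin.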